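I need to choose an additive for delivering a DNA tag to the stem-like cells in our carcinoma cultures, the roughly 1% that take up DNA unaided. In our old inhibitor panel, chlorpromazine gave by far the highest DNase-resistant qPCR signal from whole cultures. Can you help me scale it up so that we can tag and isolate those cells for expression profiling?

Hold off scaling up, because you may end up profiling injured bystanders. With targets this rare, DNA leaking into other cells can multiply the bulk signal tenfold or more despite digestion.

Test each candidate dose in this particular culture, since susceptibility varies between cell types. Add fluorescent tag alongside an impermeant dye, and calculate leakage as the newly dye-positive fraction times its tag brightness relative to target cells, divided by 0.01. Proceed only if that is far below one and intact targets gain tag. This safeguard is untested, so confirm by microscopy. Otherwise, tag without an additive.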